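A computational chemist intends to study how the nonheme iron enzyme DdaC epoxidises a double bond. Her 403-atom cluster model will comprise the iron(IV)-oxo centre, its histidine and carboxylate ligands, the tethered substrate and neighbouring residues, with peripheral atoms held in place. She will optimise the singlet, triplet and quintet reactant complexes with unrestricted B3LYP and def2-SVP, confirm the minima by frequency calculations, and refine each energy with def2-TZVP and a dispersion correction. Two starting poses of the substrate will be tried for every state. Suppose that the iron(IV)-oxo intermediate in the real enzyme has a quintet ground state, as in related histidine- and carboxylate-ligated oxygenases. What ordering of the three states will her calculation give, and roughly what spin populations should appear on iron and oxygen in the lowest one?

Histidine and carboxylate ligands create a weak field, favouring four unpaired electrons on the iron(IV)-oxo unit. Could the functional misorder the states? Spin gaps do shift with exact exchange, but B3LYP generally handles this ligand set well and tends to favour high spin, which is the true state here. Basis refinement and dispersion typically move the gaps by only a few kcal/mol, so a reversal is unlikely.

For either pose, she should find the quintet lowest, the triplet next (roughly 5–15 kcal/mol higher) and the singlet highest. The quintet should carry spin populations of about 3.1 on iron and 0.6–0.7 on oxygen, with the remainder mostly on the other ligands.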